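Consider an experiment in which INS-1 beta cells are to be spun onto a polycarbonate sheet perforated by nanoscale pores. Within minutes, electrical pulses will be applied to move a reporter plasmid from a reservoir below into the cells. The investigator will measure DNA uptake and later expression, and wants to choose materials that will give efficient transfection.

**1. Will any surface do, given that the spin forces the cells against it?**

No. On this schedule, INS-1 cells take up hardly any plasmid from uncoated or polyvinylpyrrolidone (PVP)-coated polycarbonate. Adding fibronectin leaves the result about as poor. Alumina, by contrast, gives a very large increase.

**2. Does alumina help just by making the holes smaller?**

It does not, since 300 nm pores lined with alumina still outperform bare or PVP-coated 200 nm pores. The surface material is responsible. It may let cells seal more tightly over the openings, or it may help DNA travel through them, and that question remains open.

**3. How should the investigator proceed?**

Use atomic layer deposition at 90 °C to lay roughly 12 nm of alumina on PVP-coated membranes (200 nm pores, about 0.6% porosity). Centrifuge the cells for one minute at 200g and rest the membrane on plasmid at 0.2 mg/ml in Milli-Q water. Across a 0.5 mm electrode gap, deliver 200 µs, 28 V pulses at 40 Hz in two trains of 40 seconds each.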